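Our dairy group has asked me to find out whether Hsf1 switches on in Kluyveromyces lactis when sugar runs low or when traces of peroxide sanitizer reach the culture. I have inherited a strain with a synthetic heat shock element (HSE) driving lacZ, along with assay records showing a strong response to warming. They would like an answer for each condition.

Warming only qualifies this reporter for heat. In Saccharomyces, HSE-lacZ can detect peroxide yet nearly miss glucose starvation, while the heat-inducible Hsp26-GFP and Btn2-GFP do the reverse. I will therefore also tag native Hsf1 targets, try both types across doses and times of each stress, and keep whichever gives a reproducible treated-to-mock increase. Either type can nominate a hit, since demanding agreement could erase both responses. Mutating the responding promoter's HSEs will test Hsf1 dependence. Findings vary between labs, and this is another species, so my pilot must decide the pairings.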